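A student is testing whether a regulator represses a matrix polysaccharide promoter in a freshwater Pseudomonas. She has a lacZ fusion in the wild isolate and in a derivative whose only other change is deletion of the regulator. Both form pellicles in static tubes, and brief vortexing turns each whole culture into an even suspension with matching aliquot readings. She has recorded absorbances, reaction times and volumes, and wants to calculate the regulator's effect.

Reporter activity reflects the genetic background in which it is measured. Deleting a matrix gene to stop clumping can therefore change a regulator's apparent effect. Here the pathway is intact and the cultures disperse, so her two strains suffice.

Yellow product accumulates with enzyme amount and time. Subtracting scatter gives A420 − 1.75 × A550, while cell input scales with volume times OD600. Thus Miller units = 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). She should compare independent cultures as usual, reporting the mutant-to-wild-type ratio and the difference.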